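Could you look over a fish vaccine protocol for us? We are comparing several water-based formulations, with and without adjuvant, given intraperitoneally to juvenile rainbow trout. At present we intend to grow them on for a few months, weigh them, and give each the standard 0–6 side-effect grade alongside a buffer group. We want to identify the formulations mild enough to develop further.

The customary final Speilberg grade mainly measures adhesions, so it can make a reactive formulation look harmless. Pigment counts only at grades 5–6, although trout develop it without adhesions, even from unadjuvanted bacterin.

Keep that grade, but give pigmentation and adhesions their own scores of 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Search the fat under the injection site.

Add uninjected, antigen-only and oil-adjuvanted groups wherever missing, and sample near weeks three and ten at 15 °C, since early reactions can subside.

Next, cover what every score misses. Note distension, open the belly away from the puncture, and distinguish fluid from vaccine residue. Fluid can inflate your weights. Fix the site with its fat, anterior kidney, spleen, liver and heart regardless of appearance. Stain with hematoxylin and eosin, plus martius scarlet blue for fibrin.

Compare scores at each date using Kruskal–Wallis and Dunn's tests, and list affected/examined counts. Evidence on how often these reactions occur is limited, so judge everything against controls sampled that day.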